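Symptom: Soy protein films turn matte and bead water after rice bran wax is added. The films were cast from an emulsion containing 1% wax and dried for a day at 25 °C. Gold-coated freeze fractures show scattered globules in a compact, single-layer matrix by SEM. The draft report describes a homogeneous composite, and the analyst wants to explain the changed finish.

Possible cause: Some wax has moved to the faces. Fracture SEM mostly records topography, so wax layers can appear continuous with the protein while globules remain visible inside.

Deciding test: Color the wax with Sudan III, emulsify, and cast as before. Inspect cross-sections by differential interference contrast near 200×, using a wax-free film to discount edge halos. Look for dyed bands at both boundaries. The lower band can even be the thicker one.

Further checks: Scan several fields on the top and underside by SEM at 1000–2500× for porous or irregular deposits. Stand dyed emulsion at 25 °C for at least a day, treating colored cream as a warning. Measure gloss, contact angle and water vapor permeability against the wax-free film, remembering that roughness and lipid chemistry also change them.

Resolution: If bands appear, replace "homogeneous" with "partly stratified with some dispersed wax". Retain a dispersed description when dye runs throughout and both surfaces agree. This cause rests on limited, qualitative evidence, so confirm it before blaming it for the finish.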